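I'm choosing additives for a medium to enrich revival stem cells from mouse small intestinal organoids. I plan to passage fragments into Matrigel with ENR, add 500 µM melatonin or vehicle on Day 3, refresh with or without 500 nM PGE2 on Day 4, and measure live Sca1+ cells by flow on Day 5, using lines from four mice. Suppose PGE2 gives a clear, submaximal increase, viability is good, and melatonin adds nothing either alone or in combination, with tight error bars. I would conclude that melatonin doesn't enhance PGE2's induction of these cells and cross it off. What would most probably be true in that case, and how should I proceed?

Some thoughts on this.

Several explanations for a false negative are already weak. A clear PGE2 response shows that the lines and Sca1 staining work, a submaximal response leaves room for enhancement, and good viability argues against responders being killed. Tight results across four mice make noise unlikely. Sca1 also rises with inflammatory signalling and does not prove stem cell function, but that would chiefly complicate a positive result.

What the controls do not establish is that melatonin was present when the cells could respond to it. Passaging is an injury, and fresh fragments pass through a transient regenerative state with high YAP activity and fetal markers such as Sca1. By Day 3 they have largely returned towards ordinary budding growth. An additive that prolongs the injury state, or prevents its resolution, could do much at plating and nothing three days later. PGE2 can induce that state directly through EP4, so its success on Day 4 does not show that the window for melatonin is still open.

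The lack of effect from melatonin alone fits either true inactivity or late addition, and thus cannot separate them. Furthermore, unless melatonin is replaced at the Day 4 refresh, the two compounds barely overlap, and only pretreatment has been tested.

Most probably, the result would be a true negative for established organoids on this schedule, while leaving enhancement during recovery from passage unresolved. Such enhancement is a credible possibility rather than a certainty, but an enrichment medium would normally be used from plating, so it matters here. Before crossing melatonin off, repeat the four treatment groups with both additives started at passage and replenished at every change, alongside the original schedule. Record absolute live Sca1+ yield as well as percentage, since suppressed growth could mimic enrichment. If early, continuous exposure also adds nothing, drop it.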